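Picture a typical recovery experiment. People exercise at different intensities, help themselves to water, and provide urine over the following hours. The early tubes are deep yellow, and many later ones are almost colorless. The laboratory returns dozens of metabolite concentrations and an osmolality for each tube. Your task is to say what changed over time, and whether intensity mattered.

Before you divide any metabolite by osmolality, confirm that it is measurable in those colorless tubes and that its raw concentration falls as the urine becomes dilute.

For the first condition, look at the actual peaks, and count results under the quantification limit at every time and intensity. Leave out compounds that largely disappear, or use them only where they can be measured. Handle nondetects as censored observations.

For the second, graph concentration against osmolality with both axes logarithmic. A slope around one permits division. If the points barely vary and lie flat, study that compound separately, undivided. Look inside each group as well, because real production can hide dilution. Nobody has validated a boundary, so pay attention to your error bars.

Why take the trouble? Divide a constant background by an osmolality that has fallen fivefold, and you announce a fivefold increase. If the hardest workers drank most, you announce an intensity effect too. Getting the same answer with creatinine should not comfort you, because that denominator falls with dilution as well.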